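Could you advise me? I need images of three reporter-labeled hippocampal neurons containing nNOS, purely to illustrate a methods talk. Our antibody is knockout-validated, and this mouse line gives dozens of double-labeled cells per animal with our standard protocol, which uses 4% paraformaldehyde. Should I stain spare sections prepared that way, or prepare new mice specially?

Most people would ask first about nonspecific staining, but your knockout validation answers that.

What catches my eye is antibody detection in fixed material, because a site that is out of reach gives no signal. Huntingtin clumps can look hollow with one antibody and solid with another, probably because the first one's site is less available inside. Similarly, 4% paraformaldehyde can conceal nNOS in many labeled neurons, probably by masking, and so deflate an overlap percentage.

That may well happen in your sections, but it only matters if you draw conclusions from the unstained cells. You need three true positives and have dozens to choose from.

Use the spare sections and your normal staining protocol. Pick three clear cells, take thin confocal planes showing the signal inside each, and present them as examples.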